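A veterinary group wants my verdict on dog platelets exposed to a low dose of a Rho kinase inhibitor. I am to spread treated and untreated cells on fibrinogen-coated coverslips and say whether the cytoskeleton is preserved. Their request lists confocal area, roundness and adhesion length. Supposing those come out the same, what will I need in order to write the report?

I will need packing measurements. Mild blebbistatin treatment loosens the cytoskeleton of human platelets while shape stays normal. For dogs and this inhibitor the question is unsettled, so matching outlines cannot clear the drug.

I will stain all groups together and compare actin intensity per bundle width and myosin cluster intensity by τSTED, and vinculin clustering by STORM. I will include 3 μM blebbistatin, expecting lower actin intensity per width than with vehicle from the same dogs. I will report preservation only if that drop appears and the inhibitor group matches vehicle on all three readouts.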